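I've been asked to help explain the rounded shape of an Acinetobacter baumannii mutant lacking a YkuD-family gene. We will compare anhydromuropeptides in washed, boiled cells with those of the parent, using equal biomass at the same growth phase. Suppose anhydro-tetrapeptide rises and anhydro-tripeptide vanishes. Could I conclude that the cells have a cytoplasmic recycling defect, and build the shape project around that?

The obvious objection is that misshapen cells yield different amounts of material, but we are matching biomass, and uneven loading would not send two peaks in opposite directions.

What bothers me more is that I would be locating a fault by inspecting something that has travelled. A fragment arrives bearing whatever was done to its parent polymer, so the fault could lie anywhere along its route.

These fragments start in the wall, whose tripeptide stems come from periplasmic L,D-transpeptidase activity. Losing that activity could push both peaks in the directions I've supposed, and I would be blaming recycling for a defect in wall remodelling. Indeed, a carboxypeptidase mutant of this species keeps some wall-supplied tripeptide, so its disappearance should send me to the wall.

I could therefore conclude only that the gene affects the balance of turnover products, since losing either enzyme favours tetrapeptide. To go further, I'll search the LC-MS files for UDP-MurNAc-tetrapeptide, which becomes abundant when cytoplasmic trimming fails. I'll digest sacculi and look for missing 3-3 links and tripeptide stems, which would indicate the transpeptidase. Finally, I'll compare both strains with the importer gene ampG deleted, sampling cells and supernatant. If they still differ in anhydro-tetrapeptide, the protein probably acts before import.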